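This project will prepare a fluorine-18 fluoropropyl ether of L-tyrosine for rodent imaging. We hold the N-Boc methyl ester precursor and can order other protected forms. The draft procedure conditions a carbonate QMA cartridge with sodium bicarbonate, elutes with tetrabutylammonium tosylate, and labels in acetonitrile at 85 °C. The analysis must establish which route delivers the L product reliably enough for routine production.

Protection will be the primary variable, with the N-trityl tert-butyl ester as the preferred precursor. We expect it to retain essentially all its enantiomeric excess (ee), a Boc tert-butyl ester to lose some, and our Boc methyl ester to become nearly racemic. Bulky groups probably shield the alpha proton from base. This ranking rests on limited evidence, so we will verify it for our side chain.

Tosylate will not be treated as a safeguard, because it displaces basic anions from the resin and improves ee only slightly. Bicarbonate conditioning makes the aqueous eluate still more basic, although its effect on ee is unestablished. We will therefore rinse each 46 mg cartridge with 2 mL of water only.

After confirming that racemic standards resolve by chiral HPLC, we will calculate ee = 100 × (S − R)/(S + R) from peak areas for each precursor and its product. Any hydrolysis will include a control of known ee. A large loss during labeling will prompt a change of protecting groups before any adjustment of elution.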